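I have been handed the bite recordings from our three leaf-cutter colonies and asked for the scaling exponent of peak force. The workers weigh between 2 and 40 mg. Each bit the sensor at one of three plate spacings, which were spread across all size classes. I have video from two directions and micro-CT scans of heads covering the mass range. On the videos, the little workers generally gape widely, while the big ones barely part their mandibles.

Opening angle is tied to size here, but a wide gape need not be a handicap. My small workers could be near their own optimum while the large ones bite too narrowly. One curve for everybody could push the exponent the wrong way.

First I'll standardise for bite direction, contact point and sensor leverage. Rotating each scanned mandible gives me fibre length L, pennation φ and in-lever Li for:

F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

V is muscle volume, Lo is out-lever and Lopt is optimal fibre length. I'll use σ = 1.16 MPa and β = 5.34.

The crucial job is fitting the angle where L equals Lopt separately by class, using at least eight workers within about 25% of each scanned ant's mass. I'll regress those angles on mass before considering any pooling. Then I'll divide each force by its predicted fraction of peak and refit.

The shift is known from only one species and assumes full activation, so I'll check mine by dropping thin classes and plotting residuals against angle.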